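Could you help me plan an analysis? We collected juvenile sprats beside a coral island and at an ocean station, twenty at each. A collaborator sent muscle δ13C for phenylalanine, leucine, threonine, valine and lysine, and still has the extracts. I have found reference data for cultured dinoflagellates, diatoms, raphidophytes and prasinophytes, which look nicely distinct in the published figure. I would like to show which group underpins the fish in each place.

Write to your collaborator about isoleucine before running anything. Those four groups remain distinct when lysine is left out, but on your five amino acids diatoms and prasinophytes overlap. Because reef food webs may resemble the former and offshore ones the latter, trusting that figure could cost you the comparison you want.

1. Get isoleucine δ13C from the original runs or the extracts, giving you all six amino acids.

2. Put fish and cultures on exactly the same panel. For each sample, calculate centred value = δ13C − that sample's panel mean. You can then remove one column for fitting, because the others determine it. An unmeasured amino acid cannot be recovered that way.

3. Train a linear discriminant classifier on the cultures twice, with all six and with your present five, centring afresh each time. Tabulate true against predicted groups under leave-one-out validation. Look specifically for diatoms and prasinophytes being swapped, since a respectable total score can mask this. My warning rests on one library and has no error rate attached, so let your table decide.

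4. If they merge and you cannot get isoleucine, report a combined diatom and prasinophyte source. Should your argument require telling them apart, skip assignment and compare each centred amino acid between sites. Reef consumers may show higher phenylalanine and lower threonine and lysine. Put little weight on leucine or valine.

5. If you mainly care where the sprats feed, train on consumers whose feeding habitat is known, and add phenylalanine and lysine δ15N. Keep the carbon values too, because elevated nitrogen values can indicate either reef or deep feeding.

6. Before reporting any assignment, see how far that fish lies from the source clusters. Every fish receives a label, even one supported by cyanobacteria, which your references omit. Present the labels as similarity to cultures, since they do not measure shares of the diet.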